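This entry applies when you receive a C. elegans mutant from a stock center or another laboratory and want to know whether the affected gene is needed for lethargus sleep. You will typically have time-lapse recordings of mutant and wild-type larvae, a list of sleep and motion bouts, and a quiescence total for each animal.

1. Genotype fln-2 in all strains, including controls and mating males. Stock-center ceh-17(np1) carries fln-2(ot611), a candidate suppressor.
2. Backcross to verified wild type, retaining your mutation and excluding ot611. The ceh-17 stock's background hides its quiescence deficit, which larger samples cannot fix.
3. Record wild type, stock and outcrossed animals together, because masking must be tested for each mutant.
4. Compare slopes of sleep bout duration against preceding motion duration between genotypes, accounting for repeated bouts per worm. This relationship is impaired in both ceh-17 backgrounds, even when totals look normal.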